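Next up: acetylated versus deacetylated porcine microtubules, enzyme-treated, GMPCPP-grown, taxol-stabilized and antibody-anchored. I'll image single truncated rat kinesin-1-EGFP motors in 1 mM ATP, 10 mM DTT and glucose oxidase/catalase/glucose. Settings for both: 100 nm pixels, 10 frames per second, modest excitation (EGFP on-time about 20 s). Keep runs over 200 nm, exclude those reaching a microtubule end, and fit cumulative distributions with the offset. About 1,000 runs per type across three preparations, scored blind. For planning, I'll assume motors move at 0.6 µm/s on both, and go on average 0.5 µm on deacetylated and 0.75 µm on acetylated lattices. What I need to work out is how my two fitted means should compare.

At 0.6 µm/s, your average runs last about 0.83 and 1.25 seconds, or roughly 8 and 12 frames. Bleaching could cut these short, and it penalises longer runs more, but it would need to act within a second or so to hide much of the difference. Your 20 s on-time corresponds to 12 µm of travel. Adding the bleaching and detachment rates gives apparent means of about 0.48 and 0.71 µm, losses of only 4% and 6%. Having two EGFPs per dimer can make the loss smaller still.

The 200 nm cutoff discards about a third of the deacetylated runs and a quarter of the acetylated ones. However, an exponential keeps the same decay length above a cutoff, so your offset fit handles this. Just use the fitted decay length without adding the 200 nm back.

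Excluding runs that reach an end also selects against long ones. On 10 µm microtubules this costs roughly another 5% and 7%, and on 5 µm ones the ratio would still be around 1.4. It would only seriously compress the difference on tracks a couple of micrometres long, so choose long microtubules of similar length in both groups.

You should therefore find the acetylated mean about 1.4 to 1.5 times the deacetylated one, roughly 0.66–0.71 µm against 0.46–0.48 µm. With 1,000 runs each, sampling error is about 3% per mean, so that difference should be clearly resolved.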